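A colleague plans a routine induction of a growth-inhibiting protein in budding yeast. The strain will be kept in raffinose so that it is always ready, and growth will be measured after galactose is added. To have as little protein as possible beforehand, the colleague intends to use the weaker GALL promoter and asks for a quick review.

The promoter choice works against the aim. GALL is about 50-fold weaker than full-length GAL1 when induced, yet it leaks more in raffinose. This is established for single-copy reporters at URA3 in W303, and should be checked in other strains or at other copy numbers. For that check, or for any rival promoter, measure a stable reporter in the actual pre-induction medium and subtract autofluorescence, since glucose and degrons both mask the leak.

Revise the plan to use one integrated copy of full-length GAL1, with maintenance on glucose and raffinose only in preparation for induction.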